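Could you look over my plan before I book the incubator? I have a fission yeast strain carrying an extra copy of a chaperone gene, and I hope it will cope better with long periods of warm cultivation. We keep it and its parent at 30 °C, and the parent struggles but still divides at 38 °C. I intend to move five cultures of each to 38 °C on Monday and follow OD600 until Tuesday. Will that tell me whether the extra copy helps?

Book at least a week. Freshly warmed strains can look alike for a day or two even when one is better, perhaps because both inherit proteins and lipids made in cooler conditions. Start every culture at OD600 0.1 at 38 °C. Read it every 24 hours and reseed it at 0.1 in fresh medium, keeping lineages separate, for about seven rounds. Don't stop over an early tie. Compare the 24-hour densities once both strains have levelled off. Evidence for this delay is limited and comes from budding yeast, so plot every round to find your own timing.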